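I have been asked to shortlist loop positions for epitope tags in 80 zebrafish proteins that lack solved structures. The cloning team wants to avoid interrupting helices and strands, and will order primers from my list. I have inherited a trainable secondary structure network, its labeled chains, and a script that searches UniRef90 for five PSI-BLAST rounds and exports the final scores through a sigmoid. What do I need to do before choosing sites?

I should rebuild the inputs from the first two rounds together, retrain, and only then pick loops. My shortlist depends on where each helix and strand ends. By round 5, the profile may include relatives with quite different local structure, which probably explains why accuracy tends to slip with each extra round. The inherited script could be giving away two or three points.

I'll search full sequences, allowing thousands of hits, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and an `-out_ascii_pssm` filename. Once I've seen that both matrices are written, I'll give each residue its one-hot code plus 20 log-odds values from each. I'll leave those untransformed because the sigmoid flattens strong preferences, although that matters less than the rounds do.

Not every lab sees this benefit, so I need to compare the old and new inputs on validation chains, repeating across seeds and bootstrapping by chain. Then I'll process the zebrafish proteins with whichever recipe holds up and favor positions well inside confidently predicted loops.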